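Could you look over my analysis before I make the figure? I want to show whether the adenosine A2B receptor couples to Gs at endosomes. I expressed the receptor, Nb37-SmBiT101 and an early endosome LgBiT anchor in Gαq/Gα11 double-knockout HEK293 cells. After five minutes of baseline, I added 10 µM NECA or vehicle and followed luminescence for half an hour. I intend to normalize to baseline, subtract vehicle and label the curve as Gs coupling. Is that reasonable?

The usual approach treats the whole vehicle-corrected Nb37 response as Gs, and its flaw is that Nb37 also reports Gq/11 activation. When A2B has both families available, Gq/11 accounts for most of its endosomal Nb37 signal. In ordinary HEK293 cells, you would therefore pretreat for 30 minutes with 1 µM YM-254890, leave it in, and measure what remained.

Your cells, however, lack Gαq and Gα11. That component cannot arise and the inhibitor would have nothing to remove, so go ahead as planned.

1. Average each well's baseline readings to obtain L₀, and divide every reading, L, from that well by it.
2. At each time point, compute ΔLum = mean(L/L₀, NECA) − mean(L/L₀, vehicle).
3. Plot the entire half hour, showing the variation between independent transfections, and then integrate if you want a summary value.

A reproducible rise above vehicle can be read as endosomal Gs coupling under your conditions. Put the cell genotype in the legend so that readers can see why the label holds.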